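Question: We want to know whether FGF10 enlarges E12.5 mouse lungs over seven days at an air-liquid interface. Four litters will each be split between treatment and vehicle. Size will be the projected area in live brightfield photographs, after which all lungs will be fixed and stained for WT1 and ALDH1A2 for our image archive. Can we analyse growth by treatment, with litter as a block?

Best answer: Embryonic markers applied to cultured tissue invite a pause, since a label can lose its usual pattern without its cells being lost. In week-long lung explants, WT1 and ALDH1A2 are unreliable even in controls, which can make a normal surface seem defective.

To bias a result, though, that staining has to feed into the measurement or the choice of specimens. Your areas come from photographs taken before fixation, and every lung is included. The archived sections may well lack a mesothelial outline, but they cannot change those numbers.

Go ahead as planned. Trace each lung on coded photographs at the same magnification, take one area per lung, fit treatment with litter as a block, and report the difference with its confidence interval.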